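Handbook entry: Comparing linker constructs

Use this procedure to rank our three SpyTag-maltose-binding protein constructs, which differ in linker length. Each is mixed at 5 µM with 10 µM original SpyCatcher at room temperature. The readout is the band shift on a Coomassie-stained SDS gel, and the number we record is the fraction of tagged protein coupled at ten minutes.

1. Set up the gel and tank before mixing any proteins. Samples must not wait, because conjugate can apparently keep forming after boiling in SDS, perhaps through SpyCatcher refolding.
2. Time the reactions to finish together, so that no construct gains extra time in sample buffer.
3. At ten minutes, add SDS buffer, heat at 95 °C for five minutes, and run the gel at once. Electrophoresis separates the unreacted partners.
4. Include an equally loaded unreacted reference for each construct. The coupled fraction is 1 − U/U0, where U and U0 are the unshifted band intensities in the reaction and reference.
5. Validate any storage beforehand, because the evidence is thin and the effects of time and temperature are unknown. Fresh and stored aliquots of an incomplete reaction must agree within replicate variation. Partners denatured separately, then mixed and stored, must give negligible conjugate.
6. Record values from unvalidated stored samples as upper bounds and repeat those reactions. Roughly twofold inflation may be possible, but there is no reliable correction factor.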